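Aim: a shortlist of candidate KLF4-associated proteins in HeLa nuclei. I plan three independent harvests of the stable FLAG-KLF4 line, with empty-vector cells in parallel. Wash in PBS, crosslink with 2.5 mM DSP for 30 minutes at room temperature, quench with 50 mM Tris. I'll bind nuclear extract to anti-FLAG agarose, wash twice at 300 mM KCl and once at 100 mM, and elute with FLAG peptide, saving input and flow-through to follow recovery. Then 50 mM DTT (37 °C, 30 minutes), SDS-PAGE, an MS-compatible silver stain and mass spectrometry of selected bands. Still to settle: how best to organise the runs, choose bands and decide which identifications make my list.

Let's follow KLF4 through the preparation. Standard nuclear extraction and FLAG capture assume uncrosslinked material, where salt releases proteins from chromatin and the tag is unmodified. DSP could tether some KLF4 to insoluble neighbours or modify the tag's lysines. We would have to lose most of the bait to defeat a candidate screen, and a brief, quenched treatment of intact cells usually gives only partial modification. Input and flow-through will reveal poor capture, and a reduced sample of the nuclear pellet will reveal poor extraction. Only if most KLF4 stays there would we add sonication or nuclease, or lower the DSP.

We might also capture partners that associate only with tagged, abundant KLF4. That could account for individual hits, but it would take gross overexpression or mislocalisation to make the list generally misleading. Since we are claiming candidates, this calls for follow-up on native KLF4 and does not undermine the screen.

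So we can go ahead, processing each harvest beside its empty-vector control with equal extract and resin, and keeping reducing agents out of all buffers until after elution. We run equal eluate fractions side by side and choose bands that are reproducibly stronger with KLF4, always cutting the matching control slice even if it looks empty. We include the bait region, since partners can migrate there too.

For the list, reasonable rules are a 1% identification false discovery rate, at least two unique peptides, and detection in at least two of three harvests, with absence from controls or roughly fivefold enrichment over them. KLF4 itself should be recovered every time. Familiar anti-FLAG resin binders such as PRMT5, MEP50 and STK38 need especially convincing enrichment. We then rank by consistency and enrichment and take the leaders to endogenous co-immunoprecipitation.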